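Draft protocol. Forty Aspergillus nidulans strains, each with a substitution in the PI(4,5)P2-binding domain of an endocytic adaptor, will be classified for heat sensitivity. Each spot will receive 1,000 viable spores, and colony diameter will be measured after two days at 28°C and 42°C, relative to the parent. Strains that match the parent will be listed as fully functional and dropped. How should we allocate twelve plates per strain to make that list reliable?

Comments. Uneven inoculation is the common concern with colony size, but fixed viable counts cover it. What affects the allocation more is that "fully functional" describes an interval sampled only at its edges. An extreme condition can provoke changes that offset a defect, leaving the worst performance somewhere inside the interval, where no amount of replication at the edges will find it.

If 42°C raises this fungus's PI(4,5)P2, a weak adaptor might cope there, and be dropped with six concordant plates in its favour. This is only a suspicion in Aspergillus. However, yeast with changes near the lipid pocket of Boi1 can fail at 35°C and grow at 37°C, possibly through such a rise. Since sensitivity need not climb with temperature, spread the plates out:

1. Use three plates each at 28, 37, 40 and 42°C before dropping any strain. The middle values are starting guesses.
2. Include the parent on every plate, and log actual incubator temperatures.
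3. Retain strains that are impaired at any warm temperature, and repeat any that improve with further heat.
4. List growth separately for each temperature tested.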